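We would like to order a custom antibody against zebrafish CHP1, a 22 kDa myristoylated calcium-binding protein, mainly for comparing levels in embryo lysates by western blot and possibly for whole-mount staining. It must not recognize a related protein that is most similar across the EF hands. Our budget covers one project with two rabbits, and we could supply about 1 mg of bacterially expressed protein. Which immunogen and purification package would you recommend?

I would immunize both rabbits with full-length recombinant CHP1, then order affinity purification plus depletion against the related protein. Whole protein offers many epitopes, giving you the best chance of success in both blots and whole mounts, while depletion removes antibodies to the shared EF hands. You would need to express the relative too, ideally 1 to 2 mg.

Your 1 mg is enough for immunization, at about 150 micrograms per rabbit to prime and 75 for each of three boosts, but allow another 1 to 2 mg for the affinity column. Aim for at least 90% purity, with the tag cleaved if possible. Unmyristoylated protein is fine. Expect roughly three months, request preimmune sera, and keep the rabbits' bleeds separate because one may be much more specific.

If you cannot make the extra protein, or the two are very similar throughout, choose a KLH-conjugated peptide with peptide affinity purification. Pick 15 to 20 exposed, divergent residues outside the EF hands, looking at the C terminus first, and check them against the zebrafish proteome. This usually suits blots but is less dependable for staining. Avoid the N terminus even if it looks unique, since antibodies to an unmodified peptide may miss myristoylated CHP1 and distort your comparisons.

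Validate against equal amounts of both recombinant proteins, then look for loss of signal in mutant or knockdown embryos, remembering that maternal protein can persist early on. Deyolk embryos for blots, start near 0.5 micrograms of antibody per mL, and normalize to total protein. For whole mounts, try 2 to 5 micrograms per mL.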